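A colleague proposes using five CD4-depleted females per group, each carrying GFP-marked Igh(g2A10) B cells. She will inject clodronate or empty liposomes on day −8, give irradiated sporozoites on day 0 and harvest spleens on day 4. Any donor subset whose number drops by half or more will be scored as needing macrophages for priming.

That threshold could flag subsets that merely track the surrounding B cells. Under these conditions clodronate markedly reduces the entire splenic B cell population. Donor plasmablasts drop further still, while germinal centre and memory cells do not detectably do so. Findings vary among laboratories, so she should count total B cells with beads and show them for both groups. If the treated totals are lower, she should replace her rule with a comparison of 100 × subset count ÷ the same spleen's B cell count, and describe remaining deficits as effects of clodronate.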